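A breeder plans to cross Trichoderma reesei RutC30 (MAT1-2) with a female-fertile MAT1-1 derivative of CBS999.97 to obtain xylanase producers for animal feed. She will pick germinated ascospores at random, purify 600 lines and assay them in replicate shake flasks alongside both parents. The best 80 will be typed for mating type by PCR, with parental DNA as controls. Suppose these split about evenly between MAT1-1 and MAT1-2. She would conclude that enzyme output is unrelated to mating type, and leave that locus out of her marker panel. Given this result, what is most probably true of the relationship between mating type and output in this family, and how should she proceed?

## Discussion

An even split among the best 80 means no association only if the 600 they came from were also evenly split, and she hasn't measured that. Meiosis gives equal numbers of each mating type, but her lines must also form viable spores, germinate and survive purification. Picking germinated spores at random does nothing about losses that have already happened.

This cross gives reason to expect such losses. RutC30 has been heavily mutagenised and carries chromosomal rearrangements, so pairing it with a wild-derived genome should produce unbalanced progeny and some with poor growth. Any handicap linked to the mating locus would skew the recovered family. I would guess that the skew favours MAT1-1, from the fitter wild parent. Meanwhile, alleles for high secretion should come mostly from RutC30, and any that travel with its mating region would enrich the top producers for MAT1-2. If the family were 70 percent MAT1-1, for instance, an even top group would make a MAT1-2 line about 2.3 times as likely to be selected.

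Mistyping seems a small risk with parental controls and purified lines, and replicate flasks limit ranking noise. Sampling error is larger, since 80 lines fix the proportion only to within about eleven percentage points, but the missing baseline is the main weakness.

My leading expectation is therefore that the even split conceals an advantage for MAT1-2 lines, arising from associated RutC30 DNA more than from the mating genes themselves. I hold that with only modest confidence, because I am inferring the skew, and true independence remains quite possible. She should keep the locus in her panel for now, type all 600 lines or about 200 drawn regardless of yield, and compare xylanase output directly between the mating types. If that shows no useful difference, she can drop it as a yield marker.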